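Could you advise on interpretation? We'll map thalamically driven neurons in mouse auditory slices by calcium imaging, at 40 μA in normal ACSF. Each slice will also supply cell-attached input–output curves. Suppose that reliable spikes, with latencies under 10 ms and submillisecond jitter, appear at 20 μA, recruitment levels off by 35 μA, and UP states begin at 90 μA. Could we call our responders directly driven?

You needn't fear that patching has altered those cells by washing out their contents, since cell-attached recording leaves the membrane intact. Your design does resemble a risky one, in which a mild test makes anything with a higher threshold look unresponsive. Auditory slices often seem to burst before most direct targets fire, so staying beneath the bursts empties the map. That is why people use stronger currents in high-divalent ACSF.

But that loss requires direct spiking to need about as much current as the bursts, or more. Your supposed curves show the reverse: pulse-locked firing is reliable, and recruitment has flattened, far below the UP-state threshold. In slices behaving that way, map at 40 μA in normal ACSF as planned, and report the responders as putative direct targets, supported by spike timing in the recorded subset.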